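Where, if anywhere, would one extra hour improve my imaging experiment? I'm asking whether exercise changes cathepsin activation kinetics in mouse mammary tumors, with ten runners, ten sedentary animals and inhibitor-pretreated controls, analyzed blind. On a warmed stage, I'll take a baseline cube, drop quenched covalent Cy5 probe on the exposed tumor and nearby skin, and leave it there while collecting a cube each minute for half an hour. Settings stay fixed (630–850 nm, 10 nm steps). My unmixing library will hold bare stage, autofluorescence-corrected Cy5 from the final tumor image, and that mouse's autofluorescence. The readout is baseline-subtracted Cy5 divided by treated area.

Between the baseline cube and every later cube, two things change: cathepsins activate some probe, and a layer of intact probe sits on the tissue. Only the first is meant to count. Quenching is incomplete, however, and without a wash the intact probe may greatly outnumber the activated molecules, so even weak residual emission could matter, especially in the early minutes.

The library has no entry for that material. Unmixing must assign its light to the available components, most probably Cy5. Baseline subtraction cannot remove it because the baseline precedes the drop, and the Cy5 reference may itself contain some because it comes from a tumor still covered in probe. As the drop spreads, pools or dries, this contribution could change and resemble kinetics. Dividing by area does not correct for liquid depth.

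Other differences are better covered. Each mouse supplies its own autofluorescence, which accommodates exercise-related changes in tissue background. The warmed stage limits temperature differences, fixed settings keep the cubes comparable, and blinding protects region selection. Hemoglobin absorbs relatively weakly in this range, so vascular differences should distort the spectrum only modestly. Inhibitor-pretreated animals will show how much signal depends on cathepsins on average, but their remaining signal mixes intact probe with incomplete inhibition. Neither they nor the nearby skin reproduce the pool on each tumor. If exercise changes tumor size or shape, pooling could differ systematically between groups.

The hour is best spent imaging unactivated probe alone on the warmed stage, at the working concentration, volume and settings, over the same half hour. If its signal is negligible beside the expected early tumor signal, proceed unchanged. If it is appreciable and spectrally distinct from activated Cy5, add it as a fourth library component and remove its contribution from the tumor-derived reference. If it is appreciable but indistinguishable at 10 nm steps, unmixing cannot separate it, so reference each curve to the first cube after application and interpret only the rise beyond that of the inhibitor controls.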